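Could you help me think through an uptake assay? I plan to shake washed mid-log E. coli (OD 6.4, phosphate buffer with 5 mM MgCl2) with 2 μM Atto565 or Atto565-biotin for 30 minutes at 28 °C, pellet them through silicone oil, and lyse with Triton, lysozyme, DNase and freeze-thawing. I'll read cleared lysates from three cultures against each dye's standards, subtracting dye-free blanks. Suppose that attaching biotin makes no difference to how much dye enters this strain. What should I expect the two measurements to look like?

Spinning cells through silicone oil was developed largely for small, water-soluble radiolabelled solutes. It assumes that the solute stays out of the oil, binds little to the cell surface and is detected equally well after extraction. Fluorescent dyes need checking against those assumptions.

Surface binding is the main question, since adsorbed dye released during lysis would count as uptake, and dye-free blanks would not remove it. To separate the two readings, however, binding would have to be both a substantial share of the signal and different between the compounds. Biotin attachment changes the charge somewhat, but both share the same water-soluble rhodamine core, neither is a polycation, and 5 mM magnesium screens and stabilizes the lipopolysaccharide. A modest, largely shared background is likelier than a large difference. Their water solubility also makes serious loss into the oil unlikely during a brief spin, while medium trapped in the pellet contributes equally to both.

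Detection could differ if biotin or the lysate altered brightness. Separate standards correct for intrinsic brightness, and Triton and protein should affect the common fluorophore similarly. Preparing standards in blank lysate would cover the remainder. E. coli has no abundant avidin-like protein to sequester the conjugate.

The two measurements should therefore be about equal once converted to moles of dye per amount of cells, with a ratio near one, although raw fluorescence may differ. Both will include some surface-bound and trapped dye, so they will somewhat overstate absolute uptake without spoiling the comparison.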